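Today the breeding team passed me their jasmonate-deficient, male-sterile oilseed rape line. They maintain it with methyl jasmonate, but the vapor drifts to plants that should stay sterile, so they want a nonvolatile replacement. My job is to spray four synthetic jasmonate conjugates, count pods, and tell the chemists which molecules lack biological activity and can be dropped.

Podless plants could mean a useless spray containing a perfectly active molecule. In Arabidopsis, even the natural hormone JA-Ile hardly restores fertility when sprayed, while methyl jasmonate does. Rape may differ, so I will first compare those two with vehicle, isolating the volatile treatment. If JA-Ile fails, I will work on delivery, perhaps inside the buds, before screening. Residues in whole flowers will not count as proof of access. I can interpret a candidate's failure only when JA-Ile, applied identically, reproducibly gives pods.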